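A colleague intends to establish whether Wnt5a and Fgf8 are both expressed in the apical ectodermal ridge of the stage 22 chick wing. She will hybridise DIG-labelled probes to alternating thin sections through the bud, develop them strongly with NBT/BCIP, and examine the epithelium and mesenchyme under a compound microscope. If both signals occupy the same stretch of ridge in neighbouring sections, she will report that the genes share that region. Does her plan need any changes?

The plan supports the claim she wants to make. Strong Fgf8 staining does give misleading overlaps when whole wing buds are scanned and warped onto one reference, where ridge signal ends up in the underlying mesenchyme. That is the setting in which fluorescent tyramide is worth adopting and apparent coexpression needs independent confirmation.

Her probes, however, go onto sections. She will see the ridge and the tissue beneath it directly, with each signal lying in its own anatomy. No scan or warp stands between the specimen and her reading, so a mapping error cannot create the overlap. Hybridised sections are in fact the evidence one would request to resolve a doubtful map, and Wnt5a is known to share the ridge with Fgf8.

Her wording also fits the design, since neighbouring sections can place two genes in one region of a layer without identifying individual cells that express both. She should proceed with NBT/BCIP and her normal probe controls, and report shared expression wherever both signals lie in the same part of the ridge.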